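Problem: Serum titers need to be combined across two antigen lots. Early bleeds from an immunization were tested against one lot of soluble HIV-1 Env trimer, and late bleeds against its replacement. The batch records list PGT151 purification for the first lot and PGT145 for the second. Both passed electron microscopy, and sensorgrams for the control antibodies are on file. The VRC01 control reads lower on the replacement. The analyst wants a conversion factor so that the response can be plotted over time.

Likely cause: The lots may contain different populations of trimer. An antibody column enriches particular glycoforms, which can differ at sites remote from where it binds, even though all appear native-like. Compared with PGT151 or 2G12, PGT145 can yield material that binds less CD4-site and V3-glycan antibody but more apex antibody. This pattern is known from a single genotype and needs confirming for yours.

Immediate action: Do not rescale by VRC01. Epitopes can move in opposite directions, and each serum has its own mixture of specificities, so a single factor could create a false trend. Retest early and late bleeds on one lot, chosen as follows.

1. Review both column antibodies for low yield, low stoichiometry, or shallow or plateauing curves in existing neutralization data. Complete neutralization does not rule out selection, and the earlier lot may be the skewed one.
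2. Run portions of the same harvest over PGT151, PGT145 and a less selective 2G12 reference, keeping size exclusion identical. This separates column effects from culture variation. Expect small shifts if the columns recover almost all the trimer.
3. At matched capture levels, use surface plasmon resonance to probe the apex, V3-glycan, outer-domain glycan, CD4-site, interface, fusion-peptide and gp41 epitopes. Use none as a normalizer.
4. Record binding level apart from dissociation, since similar off-rates can accompany different occupancy. Titrate Fabs to obtain stoichiometry = (maximum Fab response / captured trimer response) × (trimer mass / Fab mass).
5. Compare discrepancies with glycan mass spectrometry at individual sites. Overall composition can point the wrong way, and even site-level agreement is only correlative.
6. Adopt the preparation that retains the epitopes you are tracking. For sera of unknown specificity, consider 2G12 material or a fixed mixture.

Prevention: Reserve enough of that lot for every bleed, and report its purification column alongside the titers.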